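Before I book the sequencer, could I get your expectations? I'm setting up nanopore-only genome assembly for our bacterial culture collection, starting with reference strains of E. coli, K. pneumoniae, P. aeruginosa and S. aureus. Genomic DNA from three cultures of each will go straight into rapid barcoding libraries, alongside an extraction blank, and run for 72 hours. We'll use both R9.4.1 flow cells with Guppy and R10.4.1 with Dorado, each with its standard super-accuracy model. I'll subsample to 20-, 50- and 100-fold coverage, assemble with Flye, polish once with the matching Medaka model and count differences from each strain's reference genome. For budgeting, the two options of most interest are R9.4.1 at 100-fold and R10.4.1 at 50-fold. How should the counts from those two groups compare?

The comparison turns on which errors extra coverage can remove. The pore reports ionic current shaped by several neighbouring bases, and the basecaller infers sequence from it. Random mistakes are mostly outvoted by 50-fold, so doubling the depth helps little if the remaining mistakes recur across reads.

Your libraries give two reasons for them to recur. Rapid barcoding preserves methylation, which changes the current just as a different base would. E. coli and K. pneumoniae typically carry tens of thousands of methylated GATC and CCWGG sites, and standard R9.4.1 models can miscall such contexts consistently. Failure at only one site in a thousand would leave dozens of false substitutions. Long homopolymers also give a nearly flat signal in R9.4.1's short sensing region, causing repeated length errors. Medaka repairs only some of this. R10.4.1's longer sensing region and newer models reduce both problems considerably, although unusual methylation motifs can still trouble it.

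Even with no true mutations, then, you would see differences at the same positions in all three cultures, with a clean blank. Real divergence between your stocks and their references would also recur, but it adds equally to both chemistries, so it could narrow the ratio without reversing the order.

I expect R10.4.1 at 50-fold to give clearly fewer differences than R9.4.1 at 100-fold. As a rough estimate, expect a few to a few tens per genome against many tens to hundreds, with the gap varying by strain. The R9.4.1 excess should be mainly homopolymer indels and substitutions at methylation motifs, the latter especially in the two enteric species, and it should barely fall between 50- and 100-fold. Budget for R10.4.1, and check recurring motif-associated differences with Illumina or PCR-amplified DNA before calling them mutations.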